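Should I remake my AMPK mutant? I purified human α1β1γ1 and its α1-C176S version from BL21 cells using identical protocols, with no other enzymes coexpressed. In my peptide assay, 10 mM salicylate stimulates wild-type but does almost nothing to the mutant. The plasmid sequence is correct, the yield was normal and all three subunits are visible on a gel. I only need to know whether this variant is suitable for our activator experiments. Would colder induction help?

Keep the preparation, check β1-Ser108 phosphorylation, and match the two proteins' phosphorylation before judging the mutant. A weak salicylate response is what you should expect from healthy, untreated C176S.

Although your protocols were identical, wild-type phosphorylates itself on Ser108 during expression, typically on somewhat more than half the molecules. C176S leaves that phosphorylation undetectable. Salicylate uses a pocket between the kinase domain and β subunit that pSer108 stabilises, so optimising folding would probably miss the cause.

Start by confirming that your mutation sits two residues after the threonine usually called Thr172. Then blot equal amounts of both untreated proteins for total α1, total β1, pThr172 and pSer108. The totals should agree, pThr172 should be absent, and only wild-type should have pSer108. Run CaMKK2-treated wild-type alongside as your positive control.

Next, assay the mutant with vehicle, AMP, A-769662, and both activators together. The combination should activate it synergistically even without phosphorylation.

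For a fair comparison, either dephosphorylate both proteins or give both CaMKK2 and MgATP. I would choose CaMKK2, because Thr172 phosphorylation allows the mutant to autophosphorylate Ser108. Take time points until both sites stop rising. Use mass spectrometry to check occupancy if available, since a substitution so close to Thr172 could alter antibody recognition. The mutant should now respond to AMP and A-769662 individually, and you can repeat your salicylate comparison. If it fails these functional checks, investigate the preparation.

If you need pSer108 without pThr172, try 30 minutes with ULK1 and MgATP instead. Verify both sites by blot, then test 10 mM salicylate against a sample incubated without ULK1. Add an S108A control because ULK1 has other targets on AMPK.

This behaviour has not been widely replicated, so let your own blot decide. Oxidation of Cys176 might explain wild-type's activity in bacteria, but that idea is untested.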